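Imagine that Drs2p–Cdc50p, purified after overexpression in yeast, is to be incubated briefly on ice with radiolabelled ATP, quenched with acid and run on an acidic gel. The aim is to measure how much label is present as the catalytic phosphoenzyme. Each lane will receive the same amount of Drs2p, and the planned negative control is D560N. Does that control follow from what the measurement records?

Start with the source of the signal. During its cycle, Drs2p transfers the terminal phosphate of ATP to aspartate 560, and acid quenching preserves that intermediate. Thus:

Wild-type signal = phosphoenzyme + background labelling.

Isolating the first term requires a sample that contributes background but cannot form the intermediate. D560N lacks the accepting aspartate, so at equal protein loads:

Phosphoenzyme = wild-type signal − D560N signal.

D560N does have a practical cost. Overexpressed in yeast, it yields very little of either Drs2p or Cdc50p. That makes it a poor match when equal eluate volumes are compared in an ATP hydrolysis assay, where the well-expressed dephosphorylation mutant E342Q is preferable.

Here, however, the quantity sought is the phosphoenzyme itself. E342Q keeps aspartate 560 and can still be phosphorylated, so subtracting its signal could remove the very thing being measured. The plan also already matches the lanes by amount of Drs2p.

The usual control is therefore correct. Grow enough D560N to supply those loads, label and quench it alongside wild type, and subtract its signal as planned.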